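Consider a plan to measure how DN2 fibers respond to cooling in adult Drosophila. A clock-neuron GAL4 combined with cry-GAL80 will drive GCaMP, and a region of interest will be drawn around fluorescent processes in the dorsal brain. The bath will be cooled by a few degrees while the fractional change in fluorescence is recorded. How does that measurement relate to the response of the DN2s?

A region collects light from every labeled fiber inside it. After background subtraction, baseline fluorescence is F = ΣFᵢ, summed over cell types. If each type changes by a fraction rᵢ, then

ΔF/F = Σwᵢrᵢ, where wᵢ = Fᵢ/F.

The measurement can be equated with the DN2 response when all other weights are zero. The genotype cannot guarantee this, because cry-GAL80 leaves s-LNvs and DN1as labeled in combination with one or more clock drivers. A faint fiber with a large response can still contribute substantially.

It follows that every cell type in the parent driver stays in the sum until shown to lack reporter. Compare about ten brains with GAL80 against ten without, using identical settings and the same bright, non-stochastic reporter. Identify and count the labeled cell bodies with anti-PER and anti-PDF. Score groups separately, since one zero weight implies nothing about another.

If only DN2s remain, attribute the response to them. Otherwise, call the fiber assignment provisional, and confirm the branch and repeat the recording with an independent, narrower driver, such as Clk9M-GAL4 with Pdf-GAL80, after checking its labeled cells too.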